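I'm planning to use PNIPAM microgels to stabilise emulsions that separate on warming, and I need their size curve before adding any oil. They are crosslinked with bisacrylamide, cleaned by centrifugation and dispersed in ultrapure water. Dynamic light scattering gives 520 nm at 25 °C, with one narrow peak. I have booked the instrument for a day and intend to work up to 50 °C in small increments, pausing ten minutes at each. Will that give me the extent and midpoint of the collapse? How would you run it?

A hot PNIPAM diameter depends on heating history when the chains are free to rearrange into different particles. In uncrosslinked preparations, slow warming can hide most of the size decrease, and holding them hot in water does not bring it back. Those samples call for a rapid jump from cold to hot at a recorded rate.

Yours are crosslinked, so each particle keeps its chains and contracts as one network. Such microgels generally reach an equilibrium size at each temperature. Your incremental programme will give both quantities in one run, so go ahead.

1. Dilute with the same ultrapure water until further dilution no longer changes the apparent diameter. Use a clean, capped cuvette to keep out dust and limit evaporation.
2. Make sure the software uses the viscosity of water at each temperature. Water becomes much less viscous over this range, and a fixed value would distort the curve.
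3. Equilibrate at 25 °C and record five measurements as your swollen baseline.
4. Move up to 50 °C, using 1 °C increments between 29 and 38 °C, where the curve should be steepest, and 2 °C increments elsewhere.
5. Keep your ten-minute pauses and record five measurements after each. If they show a trend, extend the pause until they settle.
6. Cool through a few of the same temperatures and finish at 25 °C, as an ordinary check of reversibility.
7. Calculate the percentage collapse as 100 × (1 − collapsed diameter/swollen diameter), taking the collapsed value from the upper-temperature plateau. Use the same kind of average for both.
8. Read off the temperature at which the diameter lies halfway between those values, and call that the midpoint.

Present the curve with the spread of the repeats, and state the concentration, medium, hold time and distribution weighting. You can then use the midpoint to choose starting temperatures for your emulsion tests.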